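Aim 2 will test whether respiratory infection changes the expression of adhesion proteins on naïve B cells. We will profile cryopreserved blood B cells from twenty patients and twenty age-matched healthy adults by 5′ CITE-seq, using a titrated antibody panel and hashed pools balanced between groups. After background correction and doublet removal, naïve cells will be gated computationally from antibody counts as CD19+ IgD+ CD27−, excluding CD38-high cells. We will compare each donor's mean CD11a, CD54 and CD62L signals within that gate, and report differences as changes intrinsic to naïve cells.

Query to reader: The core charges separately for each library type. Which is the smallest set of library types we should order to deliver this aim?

My gate and my three readouts all come from antibody counts, so it is tempting to sequence little else. But IgD+ CD27− earned its meaning in healthy blood, where most memory cells carry CD27 and nearly everything left in the gate is resting and antigen-inexperienced. I need that to hold equally well in the patients.

It may not. Infection can expand CD27-negative memory and atypical cells, some of which keep IgD. Excluding CD38-high cells removes transitional cells and plasmablasts but leaves these behind, and their adhesion profile differs. Results are mixed between labs on how many memory cells this gate really holds. If an extra tenth of the gate carried three times as much CD11a, the mean would rise by about twenty percent without any naïve cell changing. That would mimic exactly the result I want to report.

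Would gene expression settle it? It would reveal atypical cells through ITGAX, TBX21 and FCRL5, and support quality control. Yet a naïve cell responding to infection can resemble a memory cell, so discarding everything that looks activated could erase the real effect. I need evidence of history as well as state. Somatic mutation and clonal expansion provide that, and reading them reliably takes a BCR library, which can be made from the same 5′ cDNA. Some memory cells are unmutated, so the transcriptome still earns its cost.

Nothing else adds to the order. Balanced pools handle batch effects, and titration and correction handle background. Freezing can lower CD62L, but both groups are frozen and no library would repair that. Standard 5′ hashtags are amplified with the antibody panel, so they need no separate preparation.

I would order three library types: antibody capture including hashtags, 5′ gene expression and BCR V(D)J. Before calculating donor means, I would restrict the gate to essentially unmutated, unexpanded cells without a memory or atypical profile. Contamination is only a risk in these patients, but I am fairly confident that calling the changes intrinsic requires all three.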